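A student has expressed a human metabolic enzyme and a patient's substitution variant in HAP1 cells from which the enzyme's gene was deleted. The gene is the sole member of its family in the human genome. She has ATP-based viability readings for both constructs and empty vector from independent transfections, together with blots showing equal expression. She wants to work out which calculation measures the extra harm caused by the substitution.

The standard calculation compares variant directly with wild type, and its weakness is that wild type may be toxic only because a host paralog already supplies the same activity. A simple model shows whether that matters.

Let B be the empty-vector reading. Let p be paralog activity, a be added wild-type activity, and s(p + a) be survival relative to vector. Let m be relative survival with the variant. The expected readings are:

W = B × s(p + a)

V = B × m

The normalized gap is therefore:

D = (W − V)/B = s(p + a) − m

A large p could drag wild-type survival down to m and erase the gap. One would then measure D with and without paralog knockdown.

This gene has no paralog, however, so p is zero and D = s(a) − m, which is exactly the comparison she wants. She should calculate D for each independent transfection and report its mean and confidence interval. A reliably positive value indicates extra variant toxicity at this expression level. No knockdown is needed.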